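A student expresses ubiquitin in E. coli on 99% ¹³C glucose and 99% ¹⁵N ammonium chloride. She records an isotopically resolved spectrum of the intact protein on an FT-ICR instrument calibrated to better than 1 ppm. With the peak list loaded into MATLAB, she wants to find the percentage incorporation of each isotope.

**What would most people try first?**
They would edit the abundances in isotopicdist and overlay its output.

**Why could that mislead her?**
Near full enrichment, otherwise default settings can misplace protein peaks by over 15 ppm, far exceeding her instrument's error. Evidence is limited, so she should check a 100% simulation against the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.

**What should she do instead?**
She should calculate centroids directly with emass, scan both enrichments, match peaks within 1 ppm, and minimize the root-mean-square intensity error.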